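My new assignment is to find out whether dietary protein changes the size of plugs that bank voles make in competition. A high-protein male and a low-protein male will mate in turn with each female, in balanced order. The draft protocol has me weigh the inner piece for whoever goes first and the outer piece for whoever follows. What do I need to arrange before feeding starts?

Above all, I need one male per pair isotope-labelled, so I can test both ends of every piece for origin. A split mixed plug has both males' protein in its inner piece, and even whole plugs can be mixed. If the deposits bond and then snap away from the join, position could shift appreciable mass between my diet groups. Leaving mixed plugs out of the mass comparison seems a sensible option. I'll report their count and compare diets using single-origin plugs, adding seminal vesicle mass once single matings confirm that it tracks plug size on both diets.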